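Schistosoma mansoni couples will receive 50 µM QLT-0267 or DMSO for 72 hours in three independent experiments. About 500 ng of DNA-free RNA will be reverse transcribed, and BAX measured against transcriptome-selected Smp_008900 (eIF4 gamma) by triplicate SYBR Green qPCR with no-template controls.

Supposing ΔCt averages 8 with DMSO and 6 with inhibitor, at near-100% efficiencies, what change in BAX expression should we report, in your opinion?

Relative qPCR measures a target against a reference transcript, and at near-100% efficiency each cycle represents a twofold difference. A fall in ΔCt could therefore reflect less reference as well as more BAX. However, Smp_008900 would have to drop fourfold to explain this shift. That is unlikely for a transcriptome-selected reference, and with equal RNA input it would be obvious as a two-cycle rise in its raw Ct.

The ΔΔCt is 6 − 8 = −2, so report an approximately fourfold increase in BAX mRNA in QLT-0267-treated couples relative to DMSO. Average the technical triplicates first, then calculate the confidence interval from the three independent ΔΔCt values and convert it to fold change.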